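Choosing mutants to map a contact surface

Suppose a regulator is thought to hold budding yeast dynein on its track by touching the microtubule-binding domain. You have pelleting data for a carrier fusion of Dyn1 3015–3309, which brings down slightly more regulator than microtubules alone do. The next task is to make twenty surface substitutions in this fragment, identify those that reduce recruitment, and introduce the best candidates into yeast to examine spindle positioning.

A screen for lost binding needs a parent that binds well, so settle the construct before making mutants. The alignment of dynein's stalk helices, called the register, controls the domain's conformation, and four residues can switch it. The 3015–3309 fusion behaves as the weak 89:82 register. It can partly hide an interaction, leaving little signal for a mutation to remove.

1. Build a strong-binding parent on seryl-tRNA synthetase (SRS). In the established mouse dynein fusion vector, substitute an insert encoding 23 residues of the outgoing SRS helix, Dyn1 3097–3220, and 29 residues of the return helix. Use no flexible linkers. The SalI and HindIII sites and an N-terminal GFP are tolerated.

2. If the contact may include the stalk, use an SRS fusion of 3019–3309 (85:82 register) instead. Introduce K3077C and A3250C, form the disulfide, and keep conditions non-reducing.

3. Express at 16 °C and purify at pH 8.0.

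4. With polymerized tubulin T in excess, fit fraction bound = Bmax × T/(Kd + T). Expect about 1 µM for the graft and roughly ninefold weaker binding for 3015–3309. This ratio is imprecise, and the graft's conformation is inferred from affinity, so measure both proteins.

5. Test the regulator without dynein. If it binds through tubulin's tails, treat the microtubules with fresh subtilisin at 1–2 mg/ml for 60–75 minutes at 37 °C, then confirm that it no longer pellets. Dynein still binds.

6. Titrate the fusion at a fixed regulator concentration, and plot recruited regulator against microtubule-bound fusion. Include kinesin's motor domain on SRS as a scaffold control. This readout comes from microscopy and needs validating for pelleting.

7. Confirm any state preference with the whole motor domain, comparing no nucleotide with ATP plus vanadate.

Now make the substitutions, and compare them at equal microtubule occupancy. Otherwise, a mutation that weakens tubulin binding could be mistaken for a lost regulator contact.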